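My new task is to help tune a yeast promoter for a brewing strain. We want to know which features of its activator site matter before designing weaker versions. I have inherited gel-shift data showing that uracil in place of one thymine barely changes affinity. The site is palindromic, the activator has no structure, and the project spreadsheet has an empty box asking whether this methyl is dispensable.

For today, that box gets the word "unresolved". The activator might accommodate uracil by distorting the DNA, hiding the cost of the missing methyl. Nobody knows how common this is, and the compensation itself is inferred.

What I need most is a second way to add and remove that methyl. I will order C:G and 5-methyl-C:G duplexes alongside T:A and U:A, all around 60 base pairs and changed in one half-site only. Replicate titrations will give me RT ln[Kd(C)/Kd(5-methyl-C)] to set beside RT ln[Kd(U)/Kd(T)].

I also need to see whether the complexes are alike. After labeling one end of one strand, I will digest the T, U and methylcytosine DNAs with DNase I, alone and saturated with activator. Cleavage differences that require protein will flag an altered complex, while protection of the unchanged half will confirm occupancy.

Restored binding and normal cleavage with methylcytosine would support recognition. I will enter "probably dispensable" only if both estimates are within error of zero, binding stays specific and the patterns match. If neither cytosine duplex binds specifically, the question stays open.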